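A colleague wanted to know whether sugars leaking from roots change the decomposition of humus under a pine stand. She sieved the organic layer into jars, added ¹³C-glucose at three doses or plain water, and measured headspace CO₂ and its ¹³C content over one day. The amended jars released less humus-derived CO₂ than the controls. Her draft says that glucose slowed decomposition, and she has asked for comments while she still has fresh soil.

Measure gross nitrogen mineralisation by ¹⁵N pool dilution alongside the CO₂ before keeping that conclusion. Microbes can switch to respiring glucose while breaking down humus for nitrogen. Native respiration can then fall while ammonium production rises severalfold, so the gas data may give even the wrong direction. Net ammonium change will not settle this, because uptake hides production.

1. For every treatment and replicate, including water controls, prepare a gas jar and three extraction jars at equal moisture. Aim for doses spanning roughly 20–1,300 mg glucose per kg.
2. Treat the gas jars as before, and measure CO₂ and ¹³C at 4 and 24 hours.
3. Give the extraction jars the same treatments, and thoroughly mix in 99 atom% ¹⁵NH₄Cl at about 3 mg N per kg. More nitrogen could dampen the response.
4. Extract one set immediately, one at 4 hours and one at 24 hours. Shake 10 g soil in 50 mL of 1 M KCl for an hour, then filter.
5. Diffuse the ammonium onto acid traps with MgO for about three days, and measure its amount and ¹⁵N content.

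With A as atom% ¹³C, native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

With M as ammonium-N per soil mass and E as its ¹⁵N atom% excess, gross mineralisation over time t = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). If M is unchanged, use (M/t) × ln(E₀/Eₜ).

Report each flux as amended minus control. If both fall, her claim gains support. If nitrogen mineralisation rises, she should report decoupling and drop the claim. That rise would suggest faster decomposition, although microbial turnover or selective use of nitrogen-rich compounds could also explain it.

The calculation assumes constant rates and no return of immobilised label, so stay within about a day and compare intervals. Pilot the top dose, shortening the interval if ammonium runs low. Evidence for this decoupling is limited, and nitrogen-rich soils may differ, so the paired jars are her check. Neither flux establishes long-term carbon storage.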